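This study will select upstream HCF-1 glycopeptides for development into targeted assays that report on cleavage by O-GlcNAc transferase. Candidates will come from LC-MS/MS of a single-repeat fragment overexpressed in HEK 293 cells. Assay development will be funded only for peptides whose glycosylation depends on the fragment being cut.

The primary uncleavable comparator will be a docking mutant, with repeat threonines 17, 19, 21 and 22 changed to alanine. Deletion of the whole recognition sequence will provide confirmation. Cleavage-site substitutions will not guide selection, because even conservative ones lower upstream glycosylation where losing cleavage alone has little effect.

After matching expression and confirming that both controls are uncut, we will express each glycoform as a fraction of its peptide's total signal, unmodified form included, treating wild-type precursor and product separately. Only candidates altered in both controls will advance.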